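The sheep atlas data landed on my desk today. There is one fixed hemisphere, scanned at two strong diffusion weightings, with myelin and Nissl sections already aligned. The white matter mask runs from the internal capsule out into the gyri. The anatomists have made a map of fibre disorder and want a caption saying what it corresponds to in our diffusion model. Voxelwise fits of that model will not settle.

I am tempted to regress signal on disorder and match the slope. But the disordered regions are probably also the myelin-poor ones. Either property lowers anisotropy, so the verdict hangs on a slight movement of the spherical mean, which density would supply. I could end up confidently captioning fanning as missing axons.

So I will inspect the correlations, then regress each shell's l=0 and l=2 invariants on centred density and dispersion from both stains together, keeping the intercept as baseline. The myelin dispersion slope times its 0.1th to 99.9th percentile range gives Δy, and a voxel bootstrap gives its covariance C.

About 20,000 prior draws will give me each candidate's derivative mean μ and covariance Σ at that baseline, with fractions traded in pairs. I will integrate the likelihood N(aμ, a²Σ + C) over signed a and normalise.

This is lightly tested territory, so I will also run disorder alone to see whether the winner flips. Before writing "dispersion", I want flat means and a small chi-squared distance.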